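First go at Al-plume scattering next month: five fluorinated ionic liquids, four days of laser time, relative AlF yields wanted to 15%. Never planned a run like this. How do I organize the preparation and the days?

Build the run around one reference liquid, measured before and after each sample, because drift will probably limit you more than shot noise on strong signals. Aim for three independent comparisons per liquid.

1. Beforehand, choose one of the five as the reference, ideally a bistriflimide. Check the other anions, since fluorine exposure predicts yield poorly: triflate gives roughly a tenth as much AlF despite similar CF3 groups. Dry and degas them all under vacuum overnight, at about 50 °C if they tolerate it. Get spare targets and dye, and write the analysis script.
2. Rehearse a liquid change and time the pumpdown, since this sets your schedule. Three fully bracketed rounds take 25 loadings, so if changes exceed an hour, put two samples between references and plan on two rounds.
3. On day one, find AlF with the reference, then try any triflate or untested anion. Pick one fluence high enough for the weakest, check detector linearity and fix the settings. Start with 100 to 200 shots per delay, then reload and repeat. You want agreement within about 10%.
4. On days two and three, run the comparisons, changing the order each round. A tenfold weaker signal needs 10 times the averaging for equal precision, or 100 if background dominates. Log both pulse energies, take backgrounds with the ablation beam blocked, and calculate ratios as you go.
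5. Keep day four for repeats and an excitation spectrum of each liquid. Fluorescence measures density in the probed states, so differing speeds or internal populations can bias the yields.

If time runs short, cut delay points before repeats. Load the next liquid each evening to get the overnight pumping for free.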